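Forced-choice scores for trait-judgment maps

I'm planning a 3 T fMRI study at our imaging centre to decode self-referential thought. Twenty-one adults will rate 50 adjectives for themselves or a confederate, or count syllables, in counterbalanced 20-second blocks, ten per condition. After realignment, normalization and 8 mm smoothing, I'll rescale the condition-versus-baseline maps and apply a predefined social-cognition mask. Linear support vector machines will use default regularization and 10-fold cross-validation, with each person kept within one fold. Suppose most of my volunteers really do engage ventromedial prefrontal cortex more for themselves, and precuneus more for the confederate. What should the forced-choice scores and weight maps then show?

A forced-choice test asks which of two maps from a held-out person scores higher on a pattern learned from everyone else. Offsets shared by that person's maps cancel, so success depends mainly on whether the difference between conditions points the same way across people. The supposed ventromedial prefrontal and precuneus preferences provide that consistency, and 8 mm smoothing helps align them. Keeping each person within one fold and defining the mask beforehand prevent the obvious leaks.

One concern is that a classifier trained on 21 people could learn peculiarities of this scanner, confederate or task. Scanner properties are common to all conditions, and counterbalancing limits order effects, so neither is likely to rival a consistent regional difference. Task features, such as unfamiliarity with the confederate, could contribute to that difference and reduce accuracy elsewhere. That limits claims about self-referential thought in general, which need independent data, but does not undermine the scores within this study.

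Another concern is that support vector weights also serve to cancel noise, so they need not mirror activation. To reverse the regional picture, this would have to outweigh two broad, opposing signals. With few training maps and heavily smoothed data, the weights will probably resemble the mean contrast, with some unstable voxels.

Forced-choice accuracy should therefore be well above the 50% chance level, roughly 80 to 95% for self versus confederate, depending on how many volunteers share the effect. Each person accounts for nearly five percentage points. Either judgment versus syllable counting should be easier, probably near ceiling. Provided the mask covers both regions, a self-versus-confederate map should show positive ventromedial prefrontal weights and negative precuneus weights, with signs reversed when the confederate is the positive class. Rescaling makes these relative differences, so a negative weight need not mean deactivation below baseline.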